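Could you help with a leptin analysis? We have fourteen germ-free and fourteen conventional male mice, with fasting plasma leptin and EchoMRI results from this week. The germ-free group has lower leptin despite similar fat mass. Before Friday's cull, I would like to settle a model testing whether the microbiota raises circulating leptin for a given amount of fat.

Replace your fat variable first. EchoMRI can score the enlarged germ-free caecum as fat, unpredictably and sometimes for nearly half the reading, so leaner mice could masquerade as low leptin producers. Adjusting body weight leaves this error intact, and rescanning without caeca can push conventional readings up.

On Friday, collect plasma again and remove each caecum. Have a blinded colleague dissect and weigh interscapular brown, inguinal and visceral fat using fixed boundaries. Then fit leptin = intercept + group effect + slope × summed depot mass, treating that sum as an adiposity index.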